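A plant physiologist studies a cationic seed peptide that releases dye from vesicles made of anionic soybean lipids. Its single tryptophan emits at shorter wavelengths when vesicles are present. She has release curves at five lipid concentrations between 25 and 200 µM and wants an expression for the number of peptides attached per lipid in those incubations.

Ordinarily one takes the slope of equally effective dose against lipid, but leakage involves events beyond attachment and may overstate affinity severalfold. Evidence is sparse, so check directly.

Emission adds: spectrum = free band + bound band. Fit blank-subtracted tryptophan spectra of matching dye-free incubations with two log-normal bands, fixing the free band's position and width from peptide in buffer. Amplitude scales with concentration, so free peptide F = reference concentration × free-band amplitude/reference amplitude. Conservation then gives attached peptide per lipid = (total peptide − F)/lipid. Repeat across both concentrations, because affinity can rise and fall.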